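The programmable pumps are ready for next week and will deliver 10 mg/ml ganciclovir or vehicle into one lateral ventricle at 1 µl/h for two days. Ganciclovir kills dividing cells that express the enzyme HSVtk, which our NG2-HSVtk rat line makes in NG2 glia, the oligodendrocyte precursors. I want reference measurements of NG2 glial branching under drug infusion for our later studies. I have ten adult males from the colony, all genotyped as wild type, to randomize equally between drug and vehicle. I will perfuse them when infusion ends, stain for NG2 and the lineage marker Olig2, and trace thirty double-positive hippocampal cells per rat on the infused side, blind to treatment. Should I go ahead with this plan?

Because these ten rats are wild type, they have no HSVtk to activate ganciclovir efficiently, and we should expect no targeted ablation. That suits the purpose. We want to know what NG2 glia look like under the infusion itself, and this comparison gives us the reference against which later changes in transgenic animals can be read.

The pumps will deliver 10 µg an hour, or 480 µg altogether. A rat makes very roughly 150 µl of cerebrospinal fluid an hour, so the drug will be diluted more than a hundredfold as it passes the hippocampus and drains away. That could still leave enough for some effect independent of HSVtk, but such an effect is part of what we are measuring. Ganciclovir solutions this concentrated are usually alkaline, which might irritate tissue. However, we would add only about 40 nanomoles of drug an hour against several thousand nanomoles of bicarbonate in fresh fluid, so a pH disturbance across the hippocampus is unlikely.

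The cannula will cause some injury, and NG2 glia change shape near wounds within two days. Both groups undergo the same surgery and receive the same volume, however, and a reference for infused animals should include that response. Injury can also bring in NG2-positive macrophages, while pericytes carry NG2 normally. Neither expresses Olig2, so requiring both markers keeps them out of the tracings.

Sectioning will clip some branches, but it should do so similarly in both groups, and blind tracing guards against favoring particular cells in either. The thirty cells sharpen each animal's mean, leaving us with five independent values per group. That would not prove the absence of a subtle drug effect, but it is reasonable for estimating typical branching and its spread between rats.

Yes, we should go ahead as planned. The animals, vehicle comparison and staining fit the reference measurement we want, and we can be fairly confident that none of these risks will undermine it.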